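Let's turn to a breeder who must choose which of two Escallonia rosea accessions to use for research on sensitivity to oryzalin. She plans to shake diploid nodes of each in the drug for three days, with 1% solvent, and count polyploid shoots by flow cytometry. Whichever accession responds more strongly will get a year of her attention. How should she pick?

A quick ranking by raw percentages could hand that year to the less responsive plant. At least one accession of this species throws a few polyploids with no oryzalin in the flask, and she can't assume hers share a rate.

So, within each accession, she randomizes nodes between drug and solvent alone, in several flasks handled identically. She aims for about sixty surviving controls apiece and scores one shoot per node. Treated minus control gives each accession's response. She then puts a confidence interval on the gap between those responses. If one clearly leads, she takes it. Otherwise, she chooses on practical grounds.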